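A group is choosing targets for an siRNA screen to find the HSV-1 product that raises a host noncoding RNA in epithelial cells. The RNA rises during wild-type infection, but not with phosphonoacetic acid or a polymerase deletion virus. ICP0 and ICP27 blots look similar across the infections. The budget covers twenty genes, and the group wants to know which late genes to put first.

**1. Do these data justify screening only late genes?**

They do not. Both blocks reduce template numbers, so total viral RNA can fall by an order of magnitude or more. A response to RNA amount would disappear too. Two protein blots cannot establish equal expression.

**2. What should precede the order?**

Repeat the infections with mock and an existing ICP4 mutant, which cannot replicate but overproduces immediate-early transcripts. Measure the host RNA, viral gene classes, and genome copies. Add spike-ins to equal total RNA before ribosomal depletion, check that rRNA is steady, and calculate viral reads ÷ spike-in reads × 1,000,000. If the mutant induces without amplifying its genome, and a second assay agrees, replication is dispensable and the case for a late-only screen collapses. A negative result stays confounded if its viral RNA is low.

**3. If the mutant induces, how should targets be chosen?**

List transcripts that are higher in every inducing infection than in the polymerase deletion. Test existing deletion mutants against their parents, since nonsense mutants retain the RNA. If none is needed and induction tracks total viral RNA, amount becomes a working hypothesis, although redundant products remain possible.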